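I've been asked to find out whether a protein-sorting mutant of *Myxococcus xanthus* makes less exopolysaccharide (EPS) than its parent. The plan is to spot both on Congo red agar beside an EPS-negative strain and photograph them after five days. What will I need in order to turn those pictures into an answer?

I need to know that the cells grew. At 20–30 µg/mL, Congo red inhibits the sorting mutant ΔmrtX more than its parent, yet other stains show no EPS defect. If my mutant shares that sensitivity, I could misread a struggling spot as low EPS.

Calcofluor white (50 µg/mL) or trypan blue (20 µg/mL) will serve instead. Neither is proven gentler, so I'll spot every strain on dye-free agar too. I'll compare the mutant's staining with both controls only where growth is comparable with and without dye.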